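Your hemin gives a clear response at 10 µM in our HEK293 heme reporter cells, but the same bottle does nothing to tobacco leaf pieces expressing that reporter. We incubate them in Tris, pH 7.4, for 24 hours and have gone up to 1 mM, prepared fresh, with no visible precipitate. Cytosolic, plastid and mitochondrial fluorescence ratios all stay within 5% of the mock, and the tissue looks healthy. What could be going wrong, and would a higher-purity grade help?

A higher-purity grade is very unlikely to help, since your HEK293 result shows that the hemin is active. Most likely it isn't reaching the leaf cells. The cuticle hinders entry, and hemin sticks to cell walls and forms aggregates you cannot see, especially at 1 mM.

Success with hemin on leaves varies between labs, so check by running 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) alongside it in your Tris for 24 hours. ALA enters readily and boosts internal heme synthesis, so all three compartments should respond. Keep those samples dark because the accumulating porphyrins are phototoxic. A response to ALA alone points to delivery and gives you a positive control.

If you need hemin itself, infiltration may help. Dissolve it fresh in 0.1 M NaOH, dilute to 20 to 100 µM in your buffer and recheck the pH. Syringe or vacuum infiltrate until the tissue looks water-soaked, alongside a matched vehicle control. Keep it dark, rinse, and image at 2, 6 and 24 hours, since heme oxygenase may erase an early rise. Judge by the cytosol, because external heme may never reach the organelles.

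The next possibility is that the reporter is already saturated in tobacco. Infiltrate 125 to 500 µM gabaculine or 0.5 to 1 mM succinylacetone in parallel to block heme synthesis, and read after 24 to 48 hours. A response to depletion but not to ALA suggests you need a lower-affinity variant.

If neither works, check for chlorophyll bleed-through using untransformed leaves, and for reporter cleavage by immunoblot. A nonbinding reporter variant will confirm that any shift is due to heme.

For a quick clue, compare cells near the cut edge with those in the center, as a response only at the edge implicates uptake.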